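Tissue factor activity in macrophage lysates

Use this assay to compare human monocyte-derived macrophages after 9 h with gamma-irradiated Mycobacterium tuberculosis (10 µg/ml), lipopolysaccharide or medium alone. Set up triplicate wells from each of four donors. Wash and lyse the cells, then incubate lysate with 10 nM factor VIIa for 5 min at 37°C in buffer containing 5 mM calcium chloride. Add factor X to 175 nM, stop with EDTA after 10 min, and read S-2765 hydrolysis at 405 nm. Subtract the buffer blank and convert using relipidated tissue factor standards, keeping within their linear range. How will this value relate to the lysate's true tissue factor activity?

Let's follow the amounts, using rough figures. Factor VIIa at 10 nM is well above its subnanomolar dissociation constant for membrane tissue factor and far exceeds the picomolar tissue factor we expect, so five minutes should load nearly all accessible sites. At about 100 turnovers per minute, 10 pM complex makes 10 nM factor Xa in ten minutes, using only 6% of our factor X. Ten times more would deplete the substrate noticeably, but staying within the standards' linear range guards against that. EDTA then stops activation while leaving Xa able to cleave S-2765.

Could something else in the lysate make the colour? Macrophages contain proteases, and a buffer blank won't subtract them. To mislead us, though, they would have to rival nanomolar Xa on a substrate designed for it, or rival the tissue factor complex at activating factor X. Lysosomal cathepsins mostly work poorly at this pH, cathepsin G declines as monocytes mature, and free VIIa is thousands of times slower than bound VIIa. The bacteria are a small, washed, nonreplicating input. We might see a little background in the medium-only wells, but it is unlikely to compete with induced tissue factor. A blocking antibody on a few lysates would confirm that.

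We should also ask whether tissue factor pathway inhibitor hides activity. Washing removes the soluble inhibitor, and the cell-associated remainder is diluted, probably to picomolar levels, so any loss over ten minutes should be modest.

We can therefore expect the value to track the lysate's true tissue factor activity closely, in equivalents of the relipidated standard, and to support the comparison of the three treatments within each donor. Because lysis exposes internal and cryptic tissue factor, it represents total lysate activity, which will usually exceed that on intact cell surfaces.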